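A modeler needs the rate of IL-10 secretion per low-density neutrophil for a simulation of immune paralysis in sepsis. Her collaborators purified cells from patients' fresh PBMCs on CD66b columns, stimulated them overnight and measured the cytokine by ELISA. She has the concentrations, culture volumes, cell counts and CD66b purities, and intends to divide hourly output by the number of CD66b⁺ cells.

Cytokine in a well is the summed output of whatever the column retained. From sepsis PBMCs, that can include CD66b-high granulocytes and CD66b-low CD14⁺CD15⁻ monocytic cells, since even modest bead binding can hold a cell.

Let f be the monocytic fraction, g the granulocyte secretion rate and m the monocytic rate. Her calculation returns

y = (1 − f)g + fm.

This equals g only if f is zero or the two rates match. CD66b purity establishes neither, because both populations score positive. Writing r = m/g, the monocytic share of output is fr/(fr + 1 − f). If f were 0.1 and r were 9, half the cytokine would be monocytic.

No dependable typical f is known. She should request CD66b versus CD14 plots of each product's live singlets, with monocytes inside the scatter gate. Where monocytic cells appear, g must be measured using sorted CD66b-high CD14⁻ cells, since knowing f still leaves two unknowns. Until then, her rate describes a CD66b⁺ fraction that may contain both lineages.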